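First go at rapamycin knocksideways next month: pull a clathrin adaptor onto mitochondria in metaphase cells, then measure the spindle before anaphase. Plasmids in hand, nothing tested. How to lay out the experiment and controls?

Validate rerouting first, then measure spindles.

1. Coexpress MitoTrap (mitochondrial FRB) and your GFP-FKBP adaptor, with MitoTrap in excess. Try 200 nM rapamycin, expecting mitochondrial accumulation within a few minutes.
2. Deplete the endogenous adaptor by siRNA for 48 to 72 hours, using a resistant construct, since untagged protein stays behind. Confirm depletion and rescue.
3. Image metaphase cells at 37 °C with 50 to 100 nM SiR-tubulin, before rapamycin and every two minutes afterwards. Measure spindle length, tubulin intensity and alignment.
4. Compare with vehicle, rapamycin without MitoTrap, and rerouted GFP-FKBP alone, aiming for 15 cells each in three experiments.

If anaphase comes too soon, hold all groups with 10 µM MG132. Use a fresh dish for each addition, because rerouting is effectively irreversible.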